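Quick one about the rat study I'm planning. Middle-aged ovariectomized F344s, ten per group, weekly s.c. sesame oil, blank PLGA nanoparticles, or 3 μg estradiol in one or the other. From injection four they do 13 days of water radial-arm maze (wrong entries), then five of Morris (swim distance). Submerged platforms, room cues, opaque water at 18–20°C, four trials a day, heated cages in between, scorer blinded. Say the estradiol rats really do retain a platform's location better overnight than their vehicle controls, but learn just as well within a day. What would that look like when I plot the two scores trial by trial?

Each day's first trial depends on what the rat kept overnight, whereas trials two to four also draw on what she saw minutes ago. A retention benefit therefore shows mainly on trial one, from day two onward.

Morris distance should form a descending sawtooth. All groups improve within a day and finish close together, but the oil and blank-particle rats rebound next morning, while the estradiol rats start nearer where they left off. Compare that trial-four-to-trial-one change against each matching vehicle.

In the radial-arm maze, with locations fixed across days, expect fewer first-trial entries into arms that never hold a platform, then converging curves. If you remove platforms as they're found, errors will climb on later trials in every group, and the overnight gap will be less obvious.

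Could better eyesight or swimming draw the same picture? Either would help on later trials too, and distance and entries depend little on speed. With matched performance by trial four, a gap that reopens each morning points to memory.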